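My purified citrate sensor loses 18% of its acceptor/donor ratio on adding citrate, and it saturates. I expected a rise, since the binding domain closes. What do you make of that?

That sounds like a working sensor, and a falling ratio is common. Closing the binding domain doesn't necessarily bring the fluorophores together: depending on the attachment points, it can swing them apart or rotate them into a less favourable orientation. An 18% saturable change is usable in either direction.

To confirm it, compare emission spectra with and without citrate under donor excitation. A real FRET decrease raises the donor peak as the acceptor peak falls. Then excite the acceptor directly, where its signal should stay unchanged. If that drops too, suspect pH first, since citric acid can acidify a weak buffer and dim yellow acceptors. Adjust the stock to the assay pH and use about 50 mM buffer. If your buffer contains magnesium or calcium, remember that citrate chelates both, which shifts the apparent affinity.

If those checks pass, fit the curve and use it as it is, plotting donor over acceptor if you prefer a rising signal. A nonbinding mutant makes a good control for cell work, and varying the linkers by a few residues is the first thing to try if you need more range.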